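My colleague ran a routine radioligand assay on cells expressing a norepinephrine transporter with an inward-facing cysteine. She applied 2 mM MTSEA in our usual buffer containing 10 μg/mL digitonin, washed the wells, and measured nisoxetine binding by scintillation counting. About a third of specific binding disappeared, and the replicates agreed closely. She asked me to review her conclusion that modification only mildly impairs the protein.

The conclusion assumes that every transporter reacted. Her counts would look identical if a third were completely blocked and the rest untouched. Even millimolar MTSEA, despite its reputation for crossing membranes, can reach the cytoplasm poorly at a low digitonin dose. Replicates would all share that limitation.

I would ask for a plate with digitonin rising from zero to above 25 μg/mL down the rows and MTSEA from 1 μM to 5 mM across the columns. After five minutes, she should wash, measure specific binding, and normalize each row to its own MTSEA-free wells. Those wells also reveal whether binding survives the detergent. Because a counter cannot show where ligand sits, she should image parallel wells with a fluorescent ligand to confirm membrane binding.

Her working dose is the lowest one beyond which inhibition stops growing, provided binding remains healthy. There she should check that the parent construct reacts far more slowly. She can call the impairment mild only if neither more digitonin nor more MTSEA deepens it.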